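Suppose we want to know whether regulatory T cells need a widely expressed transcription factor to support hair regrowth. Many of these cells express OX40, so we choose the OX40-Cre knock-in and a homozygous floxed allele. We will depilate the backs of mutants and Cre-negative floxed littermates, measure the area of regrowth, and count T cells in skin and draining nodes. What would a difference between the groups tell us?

Measure deletion in sorted keratinocytes, T cells and B cells before assigning any difference to T cells. The reason follows from how a conditional mutant arises.

Recombination is permanent, so a cell lacks the gene if Cre cut it in that cell or any ancestor. The comparison between genotypes reflects all such cells. This knock-in recombines a Rosa26 reporter in healthy epidermis and hair follicles, the very structures being measured. OX40 staining reports only present expression and can be negative in recombined skin.

Will our allele be cut there as well? My guess is that it will, but loci differ, which leads to these steps.

1. Pass Cre through mothers to avoid paternal germline recombination. The epidermal activity remains.
2. Include a reporter and inspect healthy skin and nodes. Keep carriers whose only fault is a deleted biopsy band, since biopsies contain epidermis.
3. Sort the three populations from healthy mice of both genotypes, excluding CD45-positive cells from the keratinocytes.
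4. Run quantitative PCR for the intact allele, the deleted allele and an unaffected reference locus. For each sample, ΔCt is the intact allele's Ct minus the reference Ct. With near-perfect amplification, the intact fraction is 2^−(ΔCt of mutant − ΔCt of littermate). Use the deleted product to confirm recombination and to check the littermates.
5. Read the pattern. An inherited deletion reaches every lineage, so deletion in B cells or Cre-negative mice suggests a germline event. Deletion in keratinocytes and T cells alone leaves two contributions that intact mice cannot separate.
6. For that second pattern, first try mutant marrow in irradiated Cre-negative hosts, with control marrow and wild-type marrow in mutants. A defect following the host points to host tissue, while one following the donor implicates marrow-derived cells, not necessarily regulatory T cells.

We will use intact mice only if non-T cells in skin and node remain unrecombined.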